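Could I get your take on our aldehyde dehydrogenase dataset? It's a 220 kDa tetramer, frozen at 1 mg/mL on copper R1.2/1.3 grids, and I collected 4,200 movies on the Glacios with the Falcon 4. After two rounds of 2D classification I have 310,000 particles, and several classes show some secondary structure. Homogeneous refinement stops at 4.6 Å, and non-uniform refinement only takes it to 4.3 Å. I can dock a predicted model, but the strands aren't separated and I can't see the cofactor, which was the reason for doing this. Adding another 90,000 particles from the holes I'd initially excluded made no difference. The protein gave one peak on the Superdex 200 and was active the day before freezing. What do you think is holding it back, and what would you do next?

My best bet is preferred orientation, since more particles didn't help. Check the viewing direction plot and directional FSC. If views are missing, try 0.01% LMNG with 3 to 5 mg/mL protein, falling back on a 30° tilt or graphene oxide.

If coverage is good, suspect damaged tetramers that survived 2D classification. Run three-class ab initio and heterogeneous refinement in C1, then refine the best class with D2, if it fits, followed by CTF refinement. Re-extract unbinned first, since pixels near 2 Å would cap you about here.

Thick ice comes next. If few CTF fits beat 4 Å, recollect in thinner areas.

For new grids, add 1 to 2 mM cofactor, as gel filtration can strip it. Its nicotinamide end is often disordered in these enzymes, even at high resolution.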